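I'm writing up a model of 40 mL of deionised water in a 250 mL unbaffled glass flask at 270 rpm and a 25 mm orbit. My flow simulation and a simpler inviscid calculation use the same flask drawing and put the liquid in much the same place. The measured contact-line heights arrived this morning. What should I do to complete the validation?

Inspect that shared drawing, because both models could inherit one fault. The base arc must span 90° plus the cone's angle from vertical. If it ends at 90°, redraw it tangent and rerun. Despite its tiny wall offset, such a kink can take up to roughly 15 mm off the crest and tail, although evidence for that size is limited. Overlay both runs on your measurements and see whether a shoulder at junction height disappears. Leave contact angle, surface tension and film resolution alone, since the smooth join should deliver most of the improvement.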